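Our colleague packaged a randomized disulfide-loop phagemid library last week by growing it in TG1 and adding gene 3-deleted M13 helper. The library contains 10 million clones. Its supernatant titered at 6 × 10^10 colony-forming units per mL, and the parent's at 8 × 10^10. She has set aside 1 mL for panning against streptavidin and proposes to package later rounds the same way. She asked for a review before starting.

She should go ahead. Superinfection becomes a concern when a library yields several logs less than its parent, possibly because harmful variants spread between producers through F pili. That would justify electroporating the pool into F-negative cells already carrying helper. Here, however, she measured the actual library, and its yield is close to the parent's. Her milliliter supplies an average of 6,000 copies per clone. Changing hosts would add a potential transformation bottleneck for no demonstrated benefit, so she can buffer, block and pan, then superinfect as planned.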